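A film grown on graphite from merging streams of diazonium salt and iodide is only nanometres thick. Slowing the streams thickens it at first, then thins it, probably because lingering iodine captures the radicals that build it. Any reaction whose by-products stay nearby risks being limited by them.

Exercise.

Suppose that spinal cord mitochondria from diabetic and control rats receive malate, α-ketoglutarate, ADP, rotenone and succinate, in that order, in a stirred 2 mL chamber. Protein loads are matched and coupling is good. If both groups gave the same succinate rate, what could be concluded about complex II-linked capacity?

Solution. The chamber retains its products, as the slow stream does. The counterpart of iodine is probably oxaloacetate, which inhibits complex II and whose formation by transamination is favoured by α-ketoglutarate. In mouse brain, this background lowers succinate rates by 40% or more and can conceal a group difference. Rat cord might behave likewise, so equal rates could mean shared inhibition.

Rotenone alone cannot guarantee that capacity was measured. With no flow to speed up, remove the product chemically: repeat with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Run both backgrounds on each preparation. Higher rates with glutamate would reveal suppression, though not necessarily a group difference. Base any claim of similar capacity on the glutamate runs.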